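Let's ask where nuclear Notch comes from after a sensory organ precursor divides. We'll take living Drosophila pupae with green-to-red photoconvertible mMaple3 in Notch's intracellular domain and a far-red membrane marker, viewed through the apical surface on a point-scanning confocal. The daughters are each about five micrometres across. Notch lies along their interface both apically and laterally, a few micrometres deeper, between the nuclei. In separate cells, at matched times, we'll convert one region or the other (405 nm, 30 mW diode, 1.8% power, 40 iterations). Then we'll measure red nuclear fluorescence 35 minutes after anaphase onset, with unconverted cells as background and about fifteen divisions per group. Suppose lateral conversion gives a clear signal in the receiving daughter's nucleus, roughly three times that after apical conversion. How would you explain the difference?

Our first reading is that the lateral interface supplies most of the nuclear Notch, since marking it gives three times the signal. That requires us to have marked only the pool we aimed at.

However, the confocal pinhole restricts detection, and does nothing to confine conversion. The 405 nm beam converts molecules throughout a cone above and below its focus, and forty passes let that weaker exposure accumulate. With a high-aperture objective, the cone is micrometres wide a few micrometres from focus, comparable to a whole daughter cell.

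When we aim laterally, we therefore illuminate the apical interface on the way in. This alone is unlikely to explain the difference, since stray light should not mark apical Notch three times better than aiming directly at it. The more serious problem is that the lateral target lies between the nuclei. We may convert Notch already inside them, or in nearby endosomes, more efficiently than when we aim apically. Because activated Notch accumulates in the receiving daughter, that artefact would appear in precisely the expected nucleus. Unconverted cells cannot reveal it.

We need a red z-stack immediately after conversion to see what each exposure marked. Nuclei that start dark and brighten as a selectively marked lateral pool fades would support lateral origin, while immediately red nuclei would reveal direct conversion. Until then, we cannot assign the threefold difference to a greater lateral contribution.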